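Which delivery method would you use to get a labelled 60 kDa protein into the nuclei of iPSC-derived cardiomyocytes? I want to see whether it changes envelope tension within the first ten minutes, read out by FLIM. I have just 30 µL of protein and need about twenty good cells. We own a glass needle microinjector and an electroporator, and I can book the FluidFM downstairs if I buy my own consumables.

I'd use your glass needle injector, mounted on the FLIM microscope. It gives direct nuclear delivery, a clear time zero and a baseline for each cell. Electroporation uses too much protein, disturbs membranes and won't reliably get 60 kDa into nuclei within ten minutes.

1. Plate on glass and stain with about 1 µM ER Flipper-TR for 15 to 30 minutes. Your protein label should be far-red, and checked for bleed-through.
2. Start at 0.5 to 1 mg/mL protein in calcium-free, potassium-based buffer. Spin at 16,000 g for ten minutes and backload 2 µL.
3. Practise with fluorescent dextran, starting around 50 to 100 hPa for 0.2 seconds, with 15 to 30 hPa compensation.
4. Record a baseline, inject, withdraw and collect 20 to 30 second frames at 37 °C. Reject nuclei that visibly swell or leak, and budget 50 to 60 attempts.
5. Interleave matched injections of an inert labelled protein, because injection itself can change envelope tension.

If beating blurs the nuclear rim, use para-aminoblebbistatin in both groups, bearing in mind that it alters baseline mechanics.

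FluidFM is worth the consumables if glass needles damage too many cells or volume variation swamps the effect, but only if it shares a microscope with FLIM. Carrying dishes upstairs would cost you the early minutes. If you go that way, choose sharpened cylindrical probes, which may need custom milling. Pyramids can mask a treatment effect and appear to stress the envelope again on withdrawal, so check for that in your cells with buffer injections first.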